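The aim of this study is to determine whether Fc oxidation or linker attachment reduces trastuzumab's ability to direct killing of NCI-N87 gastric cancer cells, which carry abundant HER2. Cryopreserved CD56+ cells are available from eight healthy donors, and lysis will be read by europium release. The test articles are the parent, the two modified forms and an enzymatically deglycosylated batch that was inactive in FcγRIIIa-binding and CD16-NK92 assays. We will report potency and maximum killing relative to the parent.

Background will be defined by effectors plus targets without antibody, and the deglycosylated batch will be analysed as a weakened antibody. Primary cells are much more sensitive than NK92 cells. With them, this material may trail the parent by around 200-fold in dose and still reach about 40% of its lysis at 1 µg/ml. Subtracting it dose by dose would understate high-dose killing, while subtracting its highest value throughout would create negative results.

1. **Prepare the cells.** Rest thawed effectors overnight, then incubate five per target for three hours.
2. **Match the doses.** Test all four articles in each donor at tenfold intervals from 0.0001 to 1,000 ng/ml. Drop uninformative low doses after a pilot.
3. **Include controls.** Measure spontaneous release, maximum release and antibody-free background on each plate. Add antibody-treated targets without effectors, and use F(ab')2 fragments or CD16 blockade to test Fc dependence.
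4. **Calculate lysis.** Use 100 × (sample − spontaneous)/(maximum − spontaneous), then subtract that donor's background lysis from every curve.
5. **Inspect the curves.** Require both plateaus for the parent and a return to background at low doses of the deglycosylated batch. Describe that batch as inactive only where it matches background.
6. **Compare within donors.** Fit four-parameter logistic models and summarise log EC50 differences and maximum lysis ratios. Where there is no upper plateau, substitute top-dose lysis and the concentration ratio at equal lysis.
7. **Check purity.** Residual killing might come from many weak Fc contacts acting together, but this is unproven, and about 0.5% glycosylated antibody could mimic it.

Primary cells can reveal potency losses of around twofold but may conceal small gains, so any suspected improvement will be examined with NK92 cells. The expected size of the residual activity has a limited evidence base, and the pilot will establish it for these targets.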